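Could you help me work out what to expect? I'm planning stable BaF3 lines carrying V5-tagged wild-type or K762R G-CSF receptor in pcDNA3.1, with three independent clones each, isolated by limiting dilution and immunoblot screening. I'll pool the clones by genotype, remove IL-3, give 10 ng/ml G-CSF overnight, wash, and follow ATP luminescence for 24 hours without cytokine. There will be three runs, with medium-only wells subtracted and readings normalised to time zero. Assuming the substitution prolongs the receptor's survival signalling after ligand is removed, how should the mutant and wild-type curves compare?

Let's start with what keeps these cells alive. BaF3 cells need cytokine, and overnight the introduced receptor lets G-CSF stand in for IL-3. Once we wash, signalling decays, growth slows and apoptosis follows. ATP luminescence reflects both viable cell number and metabolic state, so longer survival signalling should hold it up for longer.

Could we get the same difference because the mutant lines happen to express more receptor? Random integration does vary expression, and normalising to time zero corrects for starting signal but not receptor dose. However, we would need a sizeable bias across pools of three independent, immunoblot-screened clones. If we choose clones with comparable V5 signals and recheck the pools, that is unlikely to dominate. Greater receptor persistence after stimulation could itself be how K762R works, since it removes a potential ubiquitination site.

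We might also carry some G-CSF through the wash. Thorough washing should dilute free ligand far below an effective concentration, and both pools get the same treatment, so this is more likely to delay both declines slightly than to create or erase a gap.

So we draw both curves starting at 100%, staying close for the first few hours, and then separating with K762R above wild type. Wild type should fall sooner, while the mutant holds steady, or even rises briefly as cells finish dividing, before declining later. The gap should be clearest in roughly the second half of the 24 hours. We would read that as prolonged viability after withdrawal, without implying cytokine-independent growth.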